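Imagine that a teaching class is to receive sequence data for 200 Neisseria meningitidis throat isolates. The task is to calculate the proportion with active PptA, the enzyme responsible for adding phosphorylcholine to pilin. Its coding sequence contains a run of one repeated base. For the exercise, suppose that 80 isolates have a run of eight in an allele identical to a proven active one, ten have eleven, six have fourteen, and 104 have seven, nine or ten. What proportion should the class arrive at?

Begin with how the lengths arise. Copying errors add or remove bases in the run, and ribosomes read three bases at a time. Since eight is in frame, so is any length differing from eight by a multiple of three. Seven, nine and ten are frameshifted and therefore OFF.

Counting the remaining isolates gives (80 + 10 + 6)/200, or 48%. This measures intact frames. Equating it with activity assumes that every in-frame length works, but in meningococci eleven-base PptA adds no detectable phosphorylcholine, whereas the eight-base form does. Move the ten eleven-base isolates to OFF.

Activity at fourteen has not been established, so those six are unresolved. With A = 80 ON, U = 6 unresolved and N = 200, the first thing to try pending assays is the range A/N to (A + U)/N, or 40% to 43%.

To close that gap, blot a few independent fourteen-base isolates for phosphorylcholine with active and frameshifted controls. Denature the protein, since pilin sugars can weaken colony staining. Confirm pilin, which switches off independently, and resequence the repeat, which can change in culture. If the controls behave, consistent signal makes fourteen ON, and consistent absence with pilin present makes those isolates OFF. Mixed results leave it unresolved and call for inspecting other pathway genes.

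A student might ask, "Why would three more bases stop it working, and do we need to know before we score it?"

The repeat length itself causes the difference. Probably the one added glycine disables the enzyme, although the longer run might instead lower the amount of full-length enzyme made. You do not need to choose between these, because the pilin lacks detectable modification either way. Score eleven OFF, report 40% to 43%, and assay fourteen to narrow the answer.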